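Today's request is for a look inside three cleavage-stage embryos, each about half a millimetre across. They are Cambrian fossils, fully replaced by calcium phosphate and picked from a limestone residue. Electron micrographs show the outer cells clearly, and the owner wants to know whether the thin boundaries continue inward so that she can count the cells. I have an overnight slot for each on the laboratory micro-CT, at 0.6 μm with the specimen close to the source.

Embryos, thin boundaries and a night beside the source would normally send me looking for reflective Mylar. Radiant heat can blur and distort single-cell layers in moist tissue, so I would wrap several layers around the tube. Inside it I would use cocoa butter, a crystalline support that nevertheless looks featureless at this voxel size.

But these embryos are stone. They contain no soft membranes to sag or dry out, and mild warming will not collapse a phosphate wall. The mount may drift, but it will carry the fossil along as a rigid object, which the usual correction handles.

I will glue each fossil to a stiff pin with a removable adhesive, let it harden, and check that it clears the source all the way round. Once repeated views at one angle agree, I will scan with periodic reference images, correct the drift, and reconstruct. Then I will trace the boundaries in three planes and count the compartments, flagging any that might be cracks or later mineral growth.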